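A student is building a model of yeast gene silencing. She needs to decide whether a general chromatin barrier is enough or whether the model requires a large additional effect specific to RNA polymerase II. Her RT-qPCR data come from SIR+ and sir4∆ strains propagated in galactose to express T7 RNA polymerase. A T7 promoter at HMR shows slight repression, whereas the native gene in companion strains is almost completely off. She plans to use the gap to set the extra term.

**1. Why can't that gap set the term yet?**

Her T7 value includes escape during prolonged polymerase exposure. Silencing that is initially a hundredfold or stronger can look merely two- or threefold after continuous induction. She would underestimate the initial barrier and credit the difference to polymerase II specificity.

**2. Which measurement should she feed into the model?**

She needs early repression. She should raise galactose-naive cells in 2% raffinose to OD600 0.7, add 2% galactose, and measure random-primed total RNA at 0, 0.5, 1, 2, 4 and 8 hours. For each time, R = (reporter/control in sir4∆)/(reporter/control in SIR+). She should use a point, probably two hours, at which the mutant is well induced and SIR+ is close to its starting level, after verifying equal polymerase by immunoblot. Later points describe leakage.

**3. Would a large early R prove that chromatin excludes every protein?**

It would not. The assay cannot separate failed binding from inhibition afterward, and promoters differ. Gal4-driven transcription at HMR, for example, can largely escape repression even early on.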